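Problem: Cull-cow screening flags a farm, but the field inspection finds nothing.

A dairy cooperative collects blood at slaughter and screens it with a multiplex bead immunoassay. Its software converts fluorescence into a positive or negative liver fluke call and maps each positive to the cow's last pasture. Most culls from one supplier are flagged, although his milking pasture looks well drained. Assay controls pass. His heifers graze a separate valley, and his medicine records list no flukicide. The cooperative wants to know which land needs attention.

Such results can arise when heifers pick up flukes and carry a few into later life. Most of the parasites are lost within two years, yet the remainder can apparently sustain antibodies in many untreated cows for years. Beads detect those antibodies just as an ELISA does, so a correct positive can be mapped to the wrong field.

Start by replacing the last-pasture label with a lifetime record of grazing and dosing, including dry periods. Keep every untreated exposure under suspicion. The roughly six-month fading often seen after effective treatment cannot be assumed in undosed animals.

Next, supply the ages that slaughter sampling misses. Before turnout, collect blood from second-season youngstock, first-lactation animals and the oldest cows. Export background-corrected fluorescence and express it as 100 × sample / positive control. Do not borrow ELISA cutoffs. Test the cows' dung for coproantigen or eggs too, remembering that live flukes may be old ones.

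Graph the signal against age. A modest signal that tapers in older cows, with little egg shedding, points towards lingering infection. A signal that stays high, with strong coproantigen and several shedders, points towards fresh infection. This distinction has a small observational basis and no validated boundary.

Before changing the map, verify it with seronegative animals on the milking pasture. Retest their blood at housing and their dung in winter or spring, since antibodies emerge in two to four weeks, coproantigen in six to eight, and eggs later still. Flag that pasture if they convert and dry-cow fields and other sources are ruled out. If they remain negative, record low risk for that season and recheck after very wet years. Failure to find snails cannot replace this check.

Finally, focus dosing and grazing changes on the valley heifers if infection is acquired only there. Extend control to adults if they are reinfected, and watch the bulk tank trend.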